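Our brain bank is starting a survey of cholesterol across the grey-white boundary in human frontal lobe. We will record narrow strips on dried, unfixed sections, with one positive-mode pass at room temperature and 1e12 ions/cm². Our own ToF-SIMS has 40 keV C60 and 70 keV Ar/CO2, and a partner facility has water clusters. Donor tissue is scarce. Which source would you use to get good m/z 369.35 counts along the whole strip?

The usual first choice would be Ar/CO2, on the grounds that it breaks up less cholesterol. However, an impact must also eject and ionise material, and at your dose C60 should deliver more counts despite the extra fragmentation. With Ar/CO2, the grey end of each strip could almost vanish and exaggerate the boundary. Some laboratories have that trouble with C60 too, so start with your partner's water beam.

Ask them for 0.20 eV/u, which means a cluster size of beam energy in eV / (0.20 × 18), or around 20,000 at 70 keV.

Before committing donor material, run all three beams on fresh areas of offcuts at equal dose. Average counts / (dose × area) across about five fields on each side of the boundary. This matters because the rankings are not well replicated, and your two instruments may transmit ions differently.

Keep the work in house with C60 only if it shows grey matter clearly and its white-to-grey ratio agrees reasonably with independently measured concentrations. Otherwise use water, which appears to suffer less from matrix effects.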